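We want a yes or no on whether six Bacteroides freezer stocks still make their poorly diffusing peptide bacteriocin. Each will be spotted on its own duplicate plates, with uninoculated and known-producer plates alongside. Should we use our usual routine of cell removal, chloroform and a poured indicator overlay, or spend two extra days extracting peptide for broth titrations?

An indicator that has lost sensitivity is the obvious worry, but your known producer will reveal that. The subtler issue is liquid passing over a weakly held deposit, which can move it and distort the reading. Binding sensors show a similar pattern when antigen solution apparently frees tethered antibody fragments, by an unknown route, and skews the measured rates.

Your overlay may well spread peptide into streaks and faraway patches. That misleads people who use position to choose among producers, or zone size to judge potency. You are doing neither: each plate holds one stock, so wherever its peptide lands, the answer is still yes.

Use the usual overlay. Score a stock as active when both plates show inhibition and the uninoculated controls grow full lawns.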